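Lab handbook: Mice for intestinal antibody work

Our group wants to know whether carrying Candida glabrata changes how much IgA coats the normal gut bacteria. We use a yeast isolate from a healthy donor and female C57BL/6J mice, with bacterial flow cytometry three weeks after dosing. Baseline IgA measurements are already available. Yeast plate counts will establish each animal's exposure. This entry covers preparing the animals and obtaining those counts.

1. **Run a small pilot across several cages before booking the main cohort.** Without antibiotics, the reference strain background can persist for 21 days at around 10³ CFU/g of cecum. Support for this is limited to one facility, and mice in other labs can clear comparable doses in days. Nobody knows why, and our isolate needs its own check.

2. **Supply ordinary chow and unmedicated water from arrival.** Antibiotics are the obvious way to raise yeast counts, but even one drug changes the bacteria whose coating we measure. Use acclimated eight-week-old females under filter tops, with no immunosuppression.

3. **Give one gavage of 10⁸ cells on day 0.** Plate the suspension so that a poorly viable dose can be recognized. Keep saline-dosed controls in separate cages to reveal background yeast or contamination.

4. **Sample individual stools on days 1, 3, 7, 10, 14, 17 and 21.** The inoculum itself can make early samples positive, so look for a later plateau. Culture the cecum at the end, because it is the main site of carriage.

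5. **Weigh, homogenize and plate on chromogenic Candida agar, always including undiluted material.** CFU/g equals colonies × dilution factor × homogenate volume ÷ (volume plated × mass in grams). Plating 0.1 mL from 50 mg in 1 mL makes one colony worth 200 CFU/g. Reduce the buffer or add plates when colonies are scarce, or carriers will be missed.

6. **Judge success by persistence.** Most mice should plateau and still be positive on day 21, with negative controls. Record the proportion positive and log CFU/g. Demanding 10⁵ CFU/g could reject a usable model.

7. **If the yeast disappears, check viability and sensitivity first.** The loss may well be real. Ampicillin at 1 mg/mL in drinking water can raise carriage, but we would no longer be studying normal gut bacteria.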